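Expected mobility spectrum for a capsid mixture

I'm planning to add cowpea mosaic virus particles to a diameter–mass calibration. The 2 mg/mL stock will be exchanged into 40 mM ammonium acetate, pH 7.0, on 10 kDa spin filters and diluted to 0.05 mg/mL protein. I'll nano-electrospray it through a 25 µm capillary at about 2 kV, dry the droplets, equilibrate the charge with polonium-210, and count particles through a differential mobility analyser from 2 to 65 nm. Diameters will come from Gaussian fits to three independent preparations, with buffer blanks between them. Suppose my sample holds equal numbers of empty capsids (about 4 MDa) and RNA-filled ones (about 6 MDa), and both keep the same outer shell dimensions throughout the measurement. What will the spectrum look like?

I start with what the analyser sorts by, which is charge relative to drag in the gas. After the polonium source, most charged particles of this size carry one charge, and their drag depends on outer size and shape. RNA inside an unchanged shell adds mass but essentially no drag. Charging and counting efficiencies should also match, so those errors do cancel between the two forms.

Could capsids share a droplet and dry into clumps? At 0.05 mg/mL protein and about 4 MDa of protein per shell, I have roughly 12 nM particles, or 7.5 × 10¹² per mL. Assuming droplets of 150–200 nm, I get roughly 0.01–0.03 capsids per droplet, so only about 1–2% of occupied droplets would hold two. I would need around ten times that occupancy for a substantial dimer peak, and even then it would lie apart from the monomer. With volatile buffer and a good exchange, dried residue should add little, and would add it equally to both forms.

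What doesn't cancel is the mass per unit of outer volume when I compare these particles with my calibrants. At constant density, 6 MDa would be about 14% wider than 4 MDa. Here the diameters are identical, so a single diameter–mass curve must give both the same mass and cannot be right for both.

I therefore expect one main peak, roughly 26–30 nm, containing empty and filled capsids in equal shares, with no splitting or extra broadening from their mass difference. There may be a faint dimer signal in the mid-30s, a small doubly charged signal near 19–20 nm, and buffer residue at the low end. The Gaussian fit will give a sound shell diameter but no information on RNA loading. For the calibration, I would use a purified form of known mass and compare it with similarly filled particles, rather than assign this peak an average of 5 MDa.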